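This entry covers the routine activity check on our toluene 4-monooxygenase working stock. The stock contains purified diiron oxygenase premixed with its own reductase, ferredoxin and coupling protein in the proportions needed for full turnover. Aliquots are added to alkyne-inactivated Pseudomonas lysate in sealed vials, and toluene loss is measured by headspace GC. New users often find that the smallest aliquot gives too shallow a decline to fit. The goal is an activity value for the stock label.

A value taken hastily from that shallow decline could mistake septum losses and injection noise for catalysis. Use a larger aliquot.

1. Confirm that you have the premixed stock. Extra oxygenase can depress the rate when lysate is the only source of its partners, and such assays are titrated around 0.1 mg per mg of lysate protein. Here every partner rises with the oxygenase, so that limit is unnecessary.
2. Run two, four and eight times the smallest aliquot, keeping lysate and final volume fixed so that the vials remain comparable.
3. Include inactivated lysate without stock, because leakage and residual enzyme also remove toluene.
4. Equilibrate the vials, start with NADH and fit the early linear decline. Later points may reflect depletion of toluene, oxygen or NADH.
5. Choose aliquots whose net rates are well above background and proportional to volume, as in any enzyme assay.
6. Record (sample rate − background rate) / mg oxygenase on the label, together with the temperature and component ratio, since both affect the value.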